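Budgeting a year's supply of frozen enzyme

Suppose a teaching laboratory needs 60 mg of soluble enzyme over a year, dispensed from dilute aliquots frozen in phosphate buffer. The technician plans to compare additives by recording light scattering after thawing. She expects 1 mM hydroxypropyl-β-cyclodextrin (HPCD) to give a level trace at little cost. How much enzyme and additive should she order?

An order for 60 mg plus a trace of HPCD would assume full recovery, and could leave the classes with almost nothing. A level trace shows that aggregates are not growing, but they may already contain most of the protein. This happens with bovine liver glutamate dehydrogenase at 0.2 mg/mL in phosphate at pH 7.6, frozen once at −20 °C. Its trace flattens at 1 mM HPCD, although protection takes 75 mM. Some other proteins benefit from submillimolar doses, so the budget needs a measured recovery for the enzyme being bought.

1. Prepare aliquots in the intended buffer, at the intended concentration and volume. Include no additive, the trace-flattening dose, and a series from well below 1 mM to tens or hundreds of millimolar. This range suits sugars, polyols and HPCD, and must not be applied to polysorbates. Include 50 mM sorbitol, a good starting point for enzymes resembling the one above.

2. Keep a matched, never-frozen portion of each mixture. Freeze and thaw the others as the classes will.

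3. Centrifuge all portions alike and read the supernatants at 280 nm against their own buffer blanks.

4. Calculate the precipitated fraction, f = 1 − A/A₀, where A belongs to the thawed portion and A₀ to its unfrozen partner. This is the number that governs the order.

5. Select the lowest dose that prevents precipitation. More is not automatically better, because high HPCD doses can enlarge aggregates of some protein even while reducing its loss.

6. Assay activity and check size, for example by sedimentation velocity. Soluble enzyme may be inactive, and a benchtop spin can leave small aggregates behind.

7. Divide the requirement by 1 − f. A formulation that lost a third would require 90 mg to deliver 60 mg.

The technician should order 60/(1 − f) mg plus her usual handling allowance, with enough additive to bring the whole stock volume to the selected dose.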